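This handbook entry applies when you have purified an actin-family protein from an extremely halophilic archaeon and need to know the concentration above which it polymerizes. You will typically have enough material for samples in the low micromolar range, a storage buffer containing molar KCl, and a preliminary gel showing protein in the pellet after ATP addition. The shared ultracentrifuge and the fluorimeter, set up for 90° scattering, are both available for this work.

Simply adding ATP and watching the cuvette can fail, because these proteins may pellet yet give no optical signal until a crowder is present. Step 4 therefore matters most.

1. **Quantify the stock.** Use BCA when tryptophan is absent, because A280 will be weak and unreliable.

2. **Get a PEG-free critical concentration (Cc).** Give a dilution series 2.5 mM MgATP for three hours at 37 °C, then spin for 30 minutes at roughly 436,000 × g. Plot pellet against total protein and take the x-intercept. Inactive material can prevent the supernatant from leveling off.

3. **Remove free nucleotide from the remaining stock.** Exchange into 2.9 M KCl, 10 mM HEPES at pH 7, 5 mM MgCl₂, 0.2 mM EGTA and 0.5 mM TCEP, so that you control when assembly begins.

4. **Try the most concentrated sample with and without 17.6% PEG 8000.** Start with 3 mM MgATP. PEG probably works by packing filaments into brighter bundles. Tune the amount until ATP gives an unmistakable signal and a matched ADP sample stays near background. Go without it if scattering is already strong.

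5. **Examine protein-free mixtures and log the final KCl.** PEG can drive salt out of solution, and crystals also scatter.

6. **Read endpoints at 315 nm.** Keep tubes spanning the pelleting Cc at 37 °C for three hours first, and revisit a few afterward. The time and PEG level are based on just one protein, so verify your own plateau.

7. **Subtract blanks with matching PEG and fit.** Use I = b + m·max(0, C − Cc) for total protein C. Several points must lie below Cc to define the baseline b.

8. **Record both Cc estimates as apparent.** They can agree closely, but crowding may shift the threshold.

9. **Limit your interpretation.** PEG bundles can be far more stable than cellular filaments, so draw no conclusions about native turnover. For a visual check, use fluorescence microscopy, since this much salt crystallizes on negative-stain grids.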